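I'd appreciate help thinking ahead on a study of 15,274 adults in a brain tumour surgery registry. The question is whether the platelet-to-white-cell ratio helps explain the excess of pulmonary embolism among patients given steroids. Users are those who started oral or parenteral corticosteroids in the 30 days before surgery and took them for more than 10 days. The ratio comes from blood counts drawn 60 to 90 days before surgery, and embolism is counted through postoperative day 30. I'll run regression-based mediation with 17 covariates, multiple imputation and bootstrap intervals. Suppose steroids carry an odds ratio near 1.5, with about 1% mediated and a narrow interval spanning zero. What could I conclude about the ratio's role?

Put your two windows on one timeline. Blood is drawn 60 to 90 days before surgery, while steroids start within the last 30 days. The ratio is therefore measured at least 30 days, and up to about 80 days, before the first dose. Steroids cannot have changed it.

Could the old count stand in for the later one? A count taken a few days before surgery, during treatment, might do so. But steroids raise neutrophils within hours, often by several thousand per microlitre. As a rough illustration, white cells rising from 7,000 to 11,000 with platelets at 250,000 would lower the ratio from 36 to 23. Your measurement misses that entire shift.

The estimated steroid-to-ratio path thus reflects only baseline differences between future users and non-users. An indirect effect near zero is expected even if the on-treatment ratio matters greatly, and neither imputation nor a narrow interval repairs that.

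You could conclude that the pretreatment ratio accounts for little of the association, but nothing about mediation by steroid-induced changes. The odds ratio of 1.5 remains an adjusted association. To test mediation, use counts drawn after steroids began and before surgery, with comparable timing in non-users, and keep the earlier ratio as a baseline covariate.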